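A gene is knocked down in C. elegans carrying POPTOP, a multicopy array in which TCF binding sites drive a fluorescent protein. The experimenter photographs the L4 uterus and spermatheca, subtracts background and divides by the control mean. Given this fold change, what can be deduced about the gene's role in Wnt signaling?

Stronger signaling lowers the nuclear POP-1/SYS-1 ratio, activating targets. Failed export raises nuclear POP-1, weakening signaling. Yet here POPTOP can rise with nuclear POP-1, and losing the activator LIT-1 doubles or triples it. Since opposite causes can produce the same brightening, classification requires further measurements.

Therefore, image gonadal GFP::POP-1 and count seam cells after maternal RNAi. Excess nuclear POP-1 with fewer than 16 cells per side suggests a gene that restrains POP-1 and may promote signaling. Without corroboration, assign no role. The premise is correlative and labs disagree, so test it with a lit-1 mutant.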